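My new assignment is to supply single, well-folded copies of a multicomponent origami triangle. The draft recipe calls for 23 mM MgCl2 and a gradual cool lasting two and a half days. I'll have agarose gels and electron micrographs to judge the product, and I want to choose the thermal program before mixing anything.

Going slowly is tempting, but for some similar designs those days yield many more aggregates and hardly more monomer than a few well-placed hours. I should expect that here. First I need the triangle's folding window, so I'll watch for strong rises in 350 nm scattering while stepping down from 67 °C, half an hour per degree. Each batch then gets 15 minutes at 67 °C, 30–60 minutes per degree within the window, and a fast drop to 4 °C. I'll hand it over after confirming monomers on a gel and triangles by microscopy.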